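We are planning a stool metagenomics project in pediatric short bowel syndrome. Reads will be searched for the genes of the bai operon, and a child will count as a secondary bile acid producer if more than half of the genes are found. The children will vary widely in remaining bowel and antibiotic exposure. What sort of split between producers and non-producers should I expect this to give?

Expect your rule to call nearly everyone a producer, including children whose stool contains almost no secondary bile acids. In this population, baiA, baiB, baiCD, baiF and baiH are detected almost universally, and together they already make a majority. The other three, baiE, baiG and baiI, are detected only in stools rich in the products. To get a meaningful split, proceed as follows.

1. Reserve stool for bile acid measurement in a subset, making sure that it includes non-producers. A rule that always says yes looks perfect if you test it only on producers.

2. Build a reference set spanning Clostridium scindens, the uncultured Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, and then search at 80% identity. Many carriers have divergent proteins that a narrow set would miss. Relaxing the threshold is no substitute, as it can let in baiE-like genes from outside complete operons.

3. Keep a separate result for every gene, and set each against the chemistry. This is the most important step, because a total conceals which genes distinguish the children.

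4. If the five common genes show up with or without product, first try making the call on baiE. Let baiG and baiI strengthen a positive, but never reject one because they are missing. Some true carriers lack one or have a divergent version.

5. For stools without baiE, search the reads assigned to the five genes against a broad protein database containing your references. Best hits to other enzymes in non-carriers point to cross-matching. Close, low-coverage hits to real carriers suggest that sequencing was too shallow to catch baiE.

6. Confirm that the baiE calls follow the measured bile acids. When they do, use them to divide the full cohort, and otherwise classify the children by direct measurement.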